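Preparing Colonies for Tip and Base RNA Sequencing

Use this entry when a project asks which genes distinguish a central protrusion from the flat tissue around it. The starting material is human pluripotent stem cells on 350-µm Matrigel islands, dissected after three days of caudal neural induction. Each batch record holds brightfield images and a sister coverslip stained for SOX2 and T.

1. Start 10 µM SB431542 and 3 µM CHIR99021 when most islands are at least roughly half covered but still have gaps, because this favors protrusions.
2. Reseed more sparsely if islands have closed over. These mostly form domes, leaving no distinct tip to dissect.
3. Confirm shape in confocal side views before cutting. A SOX2 core and T rim cannot qualify a batch, since domes usually have both.
4. Test several coverages with each new line, because the optimum is not well established.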